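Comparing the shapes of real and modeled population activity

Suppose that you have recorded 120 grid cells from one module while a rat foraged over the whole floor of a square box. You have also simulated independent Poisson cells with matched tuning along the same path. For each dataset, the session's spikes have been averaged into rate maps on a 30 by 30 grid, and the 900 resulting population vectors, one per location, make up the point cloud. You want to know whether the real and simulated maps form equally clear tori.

Comparisons of this kind need extra care when the cloud is a subset of time points. Keeping the most active moments favors recordings, whereas drawing moments at random favors independent Poisson cells, so the selection can decide the winner. Here, each vector is a session average at one location, and all 900 can be used. No moments are being selected, so one ordinary pipeline applied to both datasets is appropriate.

1. Confirm that both sets of maps have the same occupancy correction, smoothing, and scaling.

2. Project each cloud onto its first six principal components, keeping all 900 points.

3. Compute persistent homology through H2 with the same distance measure. A torus should give two long H1 bars, representing its loops, and one long H2 bar, representing its cavity.

4. Build a reference R from each barcode B. Keep the two longest H1 bars and the longest H2 bar, and shrink the rest to their dimension's minimum length. Because you are judging each cloud's own clarity, lengthen the reference's second H1 bar to match the first.

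5. Calculate Γ = 1 − d(B/u(B), R/u(R)) separately for H1 and H2. Here d is bottleneck distance, and u is the largest difference in births or deaths between any two bars of a barcode. Both scores should be high relative to shuffled data processed in the same way.

6. Subtract the longest H2 bar's birth from the longest H1 bar's death, and look for a clearly positive value as a check that the features coexist.

7. Repeat for about 20 simulations, and compare the recording's scores with their spread.

Report the result directly as a comparison of the two sets of rate maps. If the recording falls within the simulated spread on both scores, this analysis shows no difference in their clarity.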